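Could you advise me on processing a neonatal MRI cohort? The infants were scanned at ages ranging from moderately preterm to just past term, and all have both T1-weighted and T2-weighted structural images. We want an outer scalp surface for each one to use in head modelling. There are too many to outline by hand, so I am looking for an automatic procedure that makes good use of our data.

Leave T2 out initially. Across these ages it can degrade FSL Betsurf's scalp fit, roughly doubling average error. Instead, select the T1 threshold that maximises w0 × w1 × (m0 − m1)², where each side of the threshold has voxel fraction w and mean intensity m. Fill the result in every plane and extract its outline.

Run Betsurf on T1 alone as your comparator, expecting a similar average but much larger worst errors. This advice has a narrow evidence base, so trace some infants of different ages and, among methods with comparable means, keep the one with the smallest tail errors.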